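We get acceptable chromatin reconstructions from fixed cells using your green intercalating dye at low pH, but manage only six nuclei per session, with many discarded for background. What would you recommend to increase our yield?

I'd tackle background first, since those rejects cost you the most time. Excess dye is a common cause, so compare your current concentration with threefold and tenfold dilutions, keeping the lowest that gives plentiful, separate flashes. Adding already acidic buffer can also raise background and shrink nuclei. If you do that, try sealing cells in fresh PBS with 10% glucose, 0.5 mg/mL glucose oxidase and 40 µg/mL catalase, which approaches pH 3.7 over three to five hours.

Where the background sits tells you what else to change. Cytoplasmic or nucleolar signal suggests RNA, so use RNase A at 100 µg/mL for an hour at 37 °C. Spots on bare glass call for cleaner coverslips and less coating, while diffuse haze often improves with inclined illumination.

Then stagger dishes so each reaches working pH as you need it, screen nuclei with ten-second movies, and queue the good positions with focus lock. Finally, reconstruct an existing movie from half its frames. If your measurements hold, you can halve acquisition time.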